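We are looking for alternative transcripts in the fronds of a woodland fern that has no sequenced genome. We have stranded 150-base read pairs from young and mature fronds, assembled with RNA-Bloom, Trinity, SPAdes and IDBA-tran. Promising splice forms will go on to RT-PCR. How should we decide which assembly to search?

Let your interest in isoforms set the trade-off, because a single score would set it for you. RSEM-EVAL will probably favor RNA-Bloom or Trinity, since it tracks completeness and its size penalty does not reliably exclude redundant or misjoined contigs. TransRate may reverse the order, preferring clean assemblies even when transcripts are broken. This pattern does not hold in every lab, so test it on your fern.

1. Apply a 200-base minimum throughout, and calculate both scores from the same read pairs.
2. Assess recovery from complete BUSCOs and plant proteins spanned almost entirely by an individual contig. Drop clearly fragmented or incomplete candidates.
3. Compare duplicated BUSCOs and TransRate's uncovered-base fraction. Accept extra redundancy where it comes with better recovery, since true isoforms and paralogs also count as duplicates. A high RSEM-EVAL score does not show that the extra contigs are real.
4. Before ordering primers, inspect contigs that match unrelated proteins. Even TransRate's favorite can contain chimeras.

Publish both rankings and explain how much redundancy you accepted.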